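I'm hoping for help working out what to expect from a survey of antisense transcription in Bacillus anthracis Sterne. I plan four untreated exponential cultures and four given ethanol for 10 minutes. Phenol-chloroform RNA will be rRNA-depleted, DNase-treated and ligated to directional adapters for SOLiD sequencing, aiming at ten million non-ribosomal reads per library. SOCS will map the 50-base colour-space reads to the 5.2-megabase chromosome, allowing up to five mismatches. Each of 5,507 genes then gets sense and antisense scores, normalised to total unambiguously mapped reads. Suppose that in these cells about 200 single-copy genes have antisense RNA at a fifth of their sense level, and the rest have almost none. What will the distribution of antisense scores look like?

Expect a large pile of genes at or near zero, with a small right-hand tail of about 200 genes, or 3.6% of the total. Their absolute antisense scores will spread widely because their sense expression varies. Plotted as antisense-to-sense ratios, they should cluster near 0.2, or about 17% of total signal.

Ten million reads over 5,507 genes gives a rough average of 1,800 reads per gene, if most map. A gene with that much sense signal would have about 360 antisense reads, which is easy to detect, although weakly expressed genes will be noisier.

Allowing five mismatches might seem to invite placements on the wrong strand or at the wrong locus. However, at least 45 of 50 colours must still match, and the chance of that happening accidentally anywhere on both strands of this chromosome is roughly 10⁻¹⁴ per read or less. Repeats give ambiguous matches that can be set aside, and your 200 genes are single-copy. Mapping errors therefore won't create widespread antisense signal, and the well-expressed members of that group should stand clearly above background.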